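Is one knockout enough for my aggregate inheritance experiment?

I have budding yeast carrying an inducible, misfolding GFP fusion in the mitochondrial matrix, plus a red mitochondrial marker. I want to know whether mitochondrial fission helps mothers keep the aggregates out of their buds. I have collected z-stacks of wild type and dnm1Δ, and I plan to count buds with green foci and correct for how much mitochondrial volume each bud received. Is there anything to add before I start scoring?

Best answer: Add dnm1Δ fzo1Δ and make it your main test. With only DNM1 gone, continued fusion builds nets, where aggregates cluster. Fewer separate bodies have fewer chances to enter the bud, so retention can look normal or improved even if fission normally helps. Your volume correction cannot fix this, because aggregates are not spread evenly through that volume. The double mutant lacks fission but stays tubular.

Also build dnm1Δ mgm1Δ. Its matrix is thought to be discontinuous, so it probes the clustering that still occurs through the matrix. Keep dnm1Δ as a shape control.

Delete DNM1 first, since losing fusion first causes fragmentation and mitochondrial DNA loss. Confirm tubules and absent fission by imaging every ten seconds. Induce for about 90 minutes, follow aggregate numbers for at least 90 more, and score buds in 150–300 cells per strain, also comparing at matched starting counts.

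Slower clustering with more inheritance in the double mutants would support a role for remodeling. It would not single out fission, because both also lack fusion.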